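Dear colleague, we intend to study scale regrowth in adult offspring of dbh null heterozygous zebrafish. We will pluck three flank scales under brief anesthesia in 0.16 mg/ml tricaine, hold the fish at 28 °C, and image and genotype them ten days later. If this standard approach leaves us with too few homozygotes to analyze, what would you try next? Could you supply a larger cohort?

Consider what each animal passes through before being counted, which is a protocol worked out on normal fish. If such a step is harder on one genotype, scaling up sacrifices more of that genotype without improving its share. Your plucking session would thin out the homozygotes, and by day ten it could look as though few had ever grown up.

In fact they reach adulthood at the expected one in four, but often die after 0.16 mg/ml tricaine, through an unknown mechanism. They survive 0.08 mg/ml. They can also die around mating, so leave these fish unpaired.

Please change the bath now, before ordering more. Use buffered tricaine at 80 mg/L from the first fish, on both days. Expect slower induction, resist topping it up, and return each animal promptly to clean system water. Genotype any that die, so that you can tell whether losses fall mainly on homozygotes.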